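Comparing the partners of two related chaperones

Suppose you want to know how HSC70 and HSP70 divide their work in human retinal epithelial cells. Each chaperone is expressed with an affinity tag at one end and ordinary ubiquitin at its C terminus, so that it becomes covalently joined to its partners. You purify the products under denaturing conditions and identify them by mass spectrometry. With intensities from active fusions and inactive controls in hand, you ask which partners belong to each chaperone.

A quick comparison would label many shared partners as specific to HSP70. Wild-type ubiquitin can erase essentially all of HSC70's signal while sparing HSP70's, despite their 85% identity. Lysine 48 of the fused ubiquitin probably seeds chains that send HSC70 and its catch to the proteasome.

Build these ubiquitin-activated interaction traps (UBAITs) with K48R ubiquitin, in which arginine replaces that lysine. Remake both baits, including the one that worked, so that a difference in ubiquitin cannot pass for specificity.

Give each a matched ΔGG control lacking ubiquitin's last two glycines, and confirm by blot that only the active bait forms a conjugate ladder. Purify about twelve samples of each construct, normalize to recovered bait, and call enrichment over ΔGG at a 5% false discovery rate. Remove proteins captured by ubiquitin alone, and compare the lists once HOP, HIP and HSP90 appear.

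The evidence is limited to one cell line, and degradation is inferred. Blotting both ubiquitin variants with and without brief proteasome inhibition is a sensible, though untested, check.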